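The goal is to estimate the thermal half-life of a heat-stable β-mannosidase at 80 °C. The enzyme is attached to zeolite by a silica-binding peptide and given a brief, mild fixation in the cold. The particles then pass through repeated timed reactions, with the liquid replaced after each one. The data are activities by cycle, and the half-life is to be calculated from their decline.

If a fraction s survives each cycle and a fraction r stays attached, activity follows A(n) = A(0)(sr)^n. Thermal half-life, ln(0.5)/ln(s) cycles, follows directly only when r is near one.

Because peptide binding is reversible, securing that requires a protein network. Brief, cold crosslinking with 0.5% glutaraldehyde may leave about half the enzyme detachable, letting leaching masquerade as denaturation. Therefore, prepare particles with 10% for 1.5 hours at 4 °C. Support for this dose is limited, so confirm that 1 M betaine, pH 6, strips activity only from uncrosslinked controls. The resulting half-life describes the crosslinked enzyme.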